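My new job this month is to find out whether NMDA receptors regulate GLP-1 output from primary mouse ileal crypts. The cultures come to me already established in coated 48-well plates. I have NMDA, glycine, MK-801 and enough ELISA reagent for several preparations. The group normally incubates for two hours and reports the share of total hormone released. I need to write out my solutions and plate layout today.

Magnesium is the decision that matters most. I am tempted to omit it to unblock the channel, but attached crypts can lift off fast without it, even in calcium. GLUTag cells cope, so a cell-line recipe would mislead me. Crypts lost in rinsing would cost me signal, and losing half the lysate later would nearly double a low secretion percentage.

My saline will therefore contain, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4, plus 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine. Every rinse gets this, and so does stimulation for now.

Can I get away with less? The warning is anecdotal and gives no cutoff, so my first plate is a pilot at 1.2, 0.6, 0.3 and 0.1 mM, with every solution change and the whole two hours. I will photograph and count the same fields before and after, and assay LDH leakage, resting release and the forskolin/IBMX response. I will go only as low as still performs like 1.2 mM.

I can estimate what that costs me from the neuronal approximation, unblocked fraction = 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At −60 mV, it gives about 7% at 1.2 mM and 22% at 0.3 mM. Seeing no response would not rule out receptors.

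If the crypts need all their magnesium, I will try a little extra KCl, with matching controls for the secretion it causes. I could also use GLUTag cells without magnesium, after verifying subunit and GLP-1 expression.

The main plates need vehicle, NMDA, MK-801 and both drugs. I will also pilot 300 µM glycine, remembering that an antagonist might increase release. Each time, I will recheck attachment, spin the medium and compute 100 × supernatant / (supernatant + lysate) from amounts. I will not trust a rise where crypts or total hormone have gone missing.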